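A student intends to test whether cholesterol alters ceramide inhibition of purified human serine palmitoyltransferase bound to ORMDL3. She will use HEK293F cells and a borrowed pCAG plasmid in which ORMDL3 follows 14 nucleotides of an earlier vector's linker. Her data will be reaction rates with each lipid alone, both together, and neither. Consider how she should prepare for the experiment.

Which detail deserves attention first?

The linker before the start codon does. In this system, one 14-nucleotide remnant gives mostly ORMDL3 that is apparently shortened at the N-terminus.

Why isn't co-purification enough reassurance?

That protein still binds the enzyme, but the purified complex doesn't respond to ceramide. She could have no inhibition for cholesterol to alter.

Must she find the cause before acting?

No. Internal initiation and proteolysis both remain possible, and the fix works for either. She should inspect the junction, reclone without all 14 nucleotides, and keep asparagine 2 before testing lipids.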